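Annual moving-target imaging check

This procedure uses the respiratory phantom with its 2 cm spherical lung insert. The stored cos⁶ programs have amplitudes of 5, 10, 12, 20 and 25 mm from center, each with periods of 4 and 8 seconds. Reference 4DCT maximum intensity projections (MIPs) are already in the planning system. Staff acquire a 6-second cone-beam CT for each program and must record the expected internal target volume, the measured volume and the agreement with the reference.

1. Verify the references. The sphere occupies V = πd³/6 = 4.2 cc and sweeps V + πd²A/2 at amplitude A. The five MIPs should approach 7.3, 10.5, 11.7, 16.8 and 19.9 cc.

2. Assign expectations by amplitude, which matters more than anything else here. At 5 and 10 mm, write down the MIP volume. At 20 and 25 mm, write down 1.2V, about 5 cc. From 15 mm upward, positions away from exhale contribute to so few projections that they cannot be contoured. The envelope fails abruptly, so a modest discount from the MIP predicts far too much.

3. Leave the 12 mm prediction blank and measure it. Interpolation is unreliable across a sudden transition.

4. Confirm the waveform and switch off metal artifact reduction. A sinusoid preserves much more of the envelope, while metal artifact reduction can trigger collapse at 10 mm. Do not expect another algorithm or either period to restore the path.

5. Repeat the 8-second programs. Each scan misses part of that cycle, so volumes can differ by a few cc at large amplitudes.

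6. Apply a −600 HU threshold and delete artifacts manually under a fixed lung window. This keeps operators comparable.

7. Align to the stationary body and calculate Dice overlap with the MIP. Expect around 0.8 for an intact envelope and a half or less for a collapsed one. Brightness is no reassurance, because collapsed contours tend to look dense.

8. Confirm shortfalls with a 60-second scan, which samples many breaths. It should be within about 1 cc of the MIP through 20 mm, but do not assume this at 25 mm. Never file a collapsed contour as the true envelope.

9. Repeat the amplitude sweep after changing the insert or scanner. The limits rest on one size, one scanner model and periodic motion, and are untested in patients or soft tissue.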